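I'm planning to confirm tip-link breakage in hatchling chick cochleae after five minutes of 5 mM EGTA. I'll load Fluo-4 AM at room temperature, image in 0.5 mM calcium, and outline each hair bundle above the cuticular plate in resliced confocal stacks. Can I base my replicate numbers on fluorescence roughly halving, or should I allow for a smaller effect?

**Best answer:** Pooling everything within an outline does shrink an effect if some of the contents never respond. That is probably why newly made, isotope-labelled fatty acids go undetected amid a trypanosome's large unlabelled reserves.

In these cells, the unresponsive light comes from the upper soma, where organelles appear to trap dye even during brief loading. Anyone measuring cell bodies should use their lower half, which dims by about half when links break.

Your outlines, however, enclose only bundles. Stereocilia lack the mitochondria and vesicles that crowd the zone beneath the cuticular plate, and bundles fall to about 0.4 of control under your conditions. Keep those outlines and do an ordinary power calculation for a halving, using your own variation between animals.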